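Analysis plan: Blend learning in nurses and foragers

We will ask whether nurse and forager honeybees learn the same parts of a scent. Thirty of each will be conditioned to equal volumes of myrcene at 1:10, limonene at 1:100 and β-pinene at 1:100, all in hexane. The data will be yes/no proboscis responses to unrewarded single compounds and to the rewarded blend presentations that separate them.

A quick reading of late tests at the training dilutions would risk declaring that both groups learnt everything evenly. With this blend, all three compounds match the mixture in those tests, although only the dominant one does so in an initial test at 1:1000. The gap may close through strong stimuli triggering weak memories or through learning on the interspersed rewards.

Our primary data will therefore come from a 1:1000 round completed before the 1:100 and 1:10 rounds. Separate nurses and foragers will be used to verify that each compound can be learnt and discriminated at 1:1000. Further groups, trained with limonene dominant, β-pinene dominant or equal ratios, will distinguish concentration from identity.

Within each worker group, we will retain bees that answer every blend presentation and run McNemar tests of each compound against the blend. The six primary comparisons will each use 0.05/6.

A similar shortfall for all three will not count as selective learning. We will conclude that a group learnt unevenly only where its responses differ between compounds at 1:1000.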